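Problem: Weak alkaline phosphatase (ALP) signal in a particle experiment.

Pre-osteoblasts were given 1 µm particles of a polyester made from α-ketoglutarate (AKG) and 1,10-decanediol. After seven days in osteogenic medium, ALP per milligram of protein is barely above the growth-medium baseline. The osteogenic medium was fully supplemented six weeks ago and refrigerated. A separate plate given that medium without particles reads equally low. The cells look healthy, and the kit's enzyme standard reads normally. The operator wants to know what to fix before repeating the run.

Low ALP readings arise when cells never receive an adequate signal to differentiate, when they have lost the ability to respond, or when a treatment suppresses them. With AKG polyesters, the diol can cause suppression. Pre-osteoblasts engulf the particles, hydrolysis frees one diol per AKG, and decanediol particles can push ALP well below that of untreated cells. That pattern calls for remaking the polymer with the better-tolerated 1,8-octanediol.

Here, however, the plate without particles failed equally. Those cells never met the polymer or its diol, so neither explains the failed induction. Troubleshoot the culture in the usual way.

1. Discard the old medium. Ascorbate oxidizes quickly in solution, which makes it the leading suspect.
2. Prepare fresh osteogenic medium, typically with 50 µg/mL ascorbic acid and 10 mM β-glycerophosphate. Add the ascorbic acid on the day of use.
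3. Seed the current cells alongside a low-passage stock, using a serum lot known to support differentiation. Leave particles out for now.
4. At confluence, switch half the wells of each stock to osteogenic medium and keep the rest in growth medium. Feed every two to three days.
5. On day seven, wash and lyse the cells in buffers free of phosphate and EDTA. Measure ALP and divide by total protein.
6. If both stocks respond, the old medium was the likely fault. If only the low-passage stock responds, replace the cells. If neither responds, check the serum and supplement stocks.
7. Once induction works, repeat the particle experiment with untreated, diol-only and size-matched PLGA controls, and measure mineralization as well.

The failed run says nothing about whether these particles help or harm, because there was no induction to compare against. Restore the culture first, and judge the polymer on the repeat.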